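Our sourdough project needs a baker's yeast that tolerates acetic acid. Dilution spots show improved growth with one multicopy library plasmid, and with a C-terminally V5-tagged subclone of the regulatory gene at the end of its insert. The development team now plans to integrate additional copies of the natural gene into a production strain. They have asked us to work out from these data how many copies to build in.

A copy-number target assumes that tolerance rises with the amount of natural protein, and these plates may never have tested that protein.

Write growth as G(n, e), where n is copy number and e is the protein's end. Production needs G(n, native). The subclone measured G(high, V5). If the library fragment was cut before the stop codon, translation ran into the backbone, and that plasmid measured G(high, vector tail). Both can be large while G(n, native) stays at baseline, because disturbing the end may itself create the benefit.

The missing measurement must therefore come first. Sequence both insert boundaries and translate any frame crossing into the vector up to its first stop. Clone the whole untagged wild-type gene, with its own promoter and 3′ UTR, into that vector. Spot it with both existing plasmids and empty vector on the same acetic acid plates.

If it protects comparably, build a copy-number series in the production strain. Otherwise, these data justify no number of natural copies. Rebuild and test the exact library allele as the candidate for integration.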